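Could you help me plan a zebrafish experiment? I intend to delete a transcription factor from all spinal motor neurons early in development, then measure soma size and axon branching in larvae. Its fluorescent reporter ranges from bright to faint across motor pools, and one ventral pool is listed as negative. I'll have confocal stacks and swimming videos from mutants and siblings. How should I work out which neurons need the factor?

Most people would start by measuring the bright pools against the ventral one. But if that pool also changes, you would distort the comparison and miss a phenotype. In mouse retina, developmental Brn3b deletion shrinks even M1 ganglion cells called Brn3b-negative. Whether your pool changes, and in which direction, is unknown.

Give it a full analysis. Count its neurons, compare somas and branches between genotypes at matched segments, and score how well the larvae perform the movements it supports.

Check its expression too. Label the pool and run in situ hybridization for the factor on mutants and siblings in one batch. Confirm excision, because leftover transcript inflates the mutant signal you will use as background. Then compare signals cell by cell.

If most sibling cells exceed background, call the pool low-expressing and test its dependence with a deletion confined to it. If only some do, analyze it as possibly mixed. If none do, report expression as undetected, and pursue earlier expression or indirect effects to explain any change.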